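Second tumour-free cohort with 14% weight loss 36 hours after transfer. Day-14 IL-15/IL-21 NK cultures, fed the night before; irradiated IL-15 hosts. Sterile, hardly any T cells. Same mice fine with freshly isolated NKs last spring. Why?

My best bet is that feeding until harvest left the NK cells highly activated, causing cytokine toxicity on top of irradiation injury. Fresh cells are much quieter, and 36 hours is too early for GVHD.

- Wash three times on day 12 and reseed without any cytokines, even IL-15, so they arrive quieter. Grow spare cells and recount at harvest. Results vary between labs, so pilot each donor, checking weight and engraftment.
- Irradiation may have changed since spring, so check dosimetry, then reduce or omit it. For NOG-IL-15 mice, start at 0.9 Gy, four days beforehand.
- Sterile cultures can carry endotoxin, so test the final suspension and replace suspect reagents.

Compare irradiation alone, final wash supernatant, and fed versus rested cells, measuring human IFN-gamma and mouse IL-6 at 6 and 24 hours. If only cell recipients still suffer, rest up to four days if viability holds, inject a third of the dose, or split it a week after irradiation.

Today, provide warmth, fluids and wet food, call the vet, and check your humane endpoint.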